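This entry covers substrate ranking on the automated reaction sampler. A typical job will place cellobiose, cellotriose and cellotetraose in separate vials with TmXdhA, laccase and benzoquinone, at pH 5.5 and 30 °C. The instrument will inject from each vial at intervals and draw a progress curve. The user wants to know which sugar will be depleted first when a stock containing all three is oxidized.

Each curve comes from a sugar that has the enzyme to itself. These curves look alike, as do the kcat/KM values, yet TmXdhA oxidizes cellotetraose fastest when the three are combined.

1. Add triplicate equimolar mixture vials under the working conditions, because separate vials miss the preference.
2. Quantify each sugar and acid by calibrated chromatography, because a total conceals which one reacted.
3. Inject at 1, 3, 7 and 24 hours to catch intermediate stages.
4. Rank from partly converted mixtures, because completion erases the order.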